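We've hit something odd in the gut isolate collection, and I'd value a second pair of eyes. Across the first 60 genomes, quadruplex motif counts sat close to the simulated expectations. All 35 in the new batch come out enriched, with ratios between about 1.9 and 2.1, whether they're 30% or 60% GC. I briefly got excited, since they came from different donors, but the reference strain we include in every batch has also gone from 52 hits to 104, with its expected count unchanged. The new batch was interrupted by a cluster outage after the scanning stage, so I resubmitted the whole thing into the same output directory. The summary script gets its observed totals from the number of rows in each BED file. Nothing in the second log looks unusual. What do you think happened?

Almost certainly the resubmitted scan appended its hits to the BED files left by the first run, so every motif is counted twice. Your reference going from 52 to exactly 104 with an unchanged expectation is the giveaway, and it explains the twofold ratios regardless of GC content. Appending isn't an error, so the log would look normal.

To confirm it, run sort -u on the reference BED file and pipe the result to wc -l. You should get 52. Running sort followed by uniq -c should show every row twice. If you still get 104 unique rows, compare only contig, start, end and strand, since hit names or run identifiers may differ. If the file itself has only 52 rows, check whether the summary is picking up two copies of it.

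I would then repair it this way:

- Rerun the batch into a fresh, empty directory. Deduplicating is fine for a quick look, but a clean run also removes any partial files left by the outage.
- Find where the scanner writes its output, looking for a shell append redirect or a file opened in append mode. Have it write to a temporary file and rename that on success, so resubmitting is safe.
- Regenerate everything made from those BED files, including densities, feature overlaps and any pooled tables. Let the simulations rerun too, since duplicated replicates would leave the mean unchanged but could distort empirical P values.
- Make the summary stop if it finds duplicate coordinates or if the reference count differs from 52. Test the fix by running one genome twice into the same directory.

The corrected ratios should be about 0.95 to 1.05, in line with your first 60 genomes, so there is no sign of a donor effect here. It is worth running the same duplicate check on those earlier files, although their ratios suggest they are fine.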